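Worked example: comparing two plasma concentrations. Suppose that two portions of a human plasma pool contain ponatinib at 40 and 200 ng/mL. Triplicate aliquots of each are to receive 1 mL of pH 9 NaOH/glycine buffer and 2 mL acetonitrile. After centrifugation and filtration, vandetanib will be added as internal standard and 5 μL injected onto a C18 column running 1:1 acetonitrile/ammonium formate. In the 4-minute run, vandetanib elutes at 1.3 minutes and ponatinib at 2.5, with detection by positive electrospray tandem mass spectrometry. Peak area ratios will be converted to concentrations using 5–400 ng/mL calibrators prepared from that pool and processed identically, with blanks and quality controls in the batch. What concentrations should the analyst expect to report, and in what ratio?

Let's follow the ponatinib from the plasma, where most of it is protein-bound. The pH 9 buffer shifts it towards the free base, and acetonitrile denatures the proteins and releases it into a solvent that easily dissolves these amounts. Brief exposure to mild alkali should cause negligible hydrolysis.

Some drug may stay in the pellet or on the filter, and vandetanib arrives too late to correct for that. However, our calibrators share the same plasma and handling, so if we recover, say, 80% throughout, the loss cancels. To distort the comparison we would need concentration-dependent loss, such as saturable filter binding. That is unlikely in so much acetonitrile, and it would show in the low calibrators and controls.

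Next we reach the electrospray. The two compounds elute at different times, so plasma components could suppress them unequally. But every tube comes from one pool, so that difference is built into the calibration too. Both samples also lie well inside the calibrated range.

We should therefore report about 40 and 200 ng/mL, a ratio of 1:5, with scatter of roughly 5–10%. We need no dilution or recovery correction, because the calibrators already include both.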